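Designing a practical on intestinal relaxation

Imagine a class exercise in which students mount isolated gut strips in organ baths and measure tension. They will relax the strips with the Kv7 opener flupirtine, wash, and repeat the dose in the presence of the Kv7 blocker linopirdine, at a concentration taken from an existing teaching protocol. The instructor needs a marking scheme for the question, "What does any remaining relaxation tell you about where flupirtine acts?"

Any current that a blocker spares is available for an opener to enhance. Cloned Kv7.3/Kv7.5 keeps about half its current in 10 µM XE991, and 10 µM retigabine raises it beyond control at −20 mV without a second target. The strength of this rebound is thought to stem from Kv7.5 responding weakly to XE991. Kv7.4 scarcely rebounds.

Such results differ among laboratories, and flupirtine and linopirdine in gut may behave otherwise. Tension alone cannot settle the matter, since even a forceful contraction to linopirdine is compatible with partial block.

Before writing the scheme, arrange recordings from a few myocytes from the same tissue, using the class doses and a physiologically relevant voltage. Measure Kv7 current in vehicle (Iv), in linopirdine until it stabilises (Ix), and with flupirtine added (Ir). Calculate the spared fraction, Ix/Iv, and the recovery, (Ir − Ix)/(Iv − Ix), for which one denotes full reversal. Give students these values beside their tension traces.

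Award credit for inferring another target only if the strips relax under conditions in which the current remains almost entirely blocked.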